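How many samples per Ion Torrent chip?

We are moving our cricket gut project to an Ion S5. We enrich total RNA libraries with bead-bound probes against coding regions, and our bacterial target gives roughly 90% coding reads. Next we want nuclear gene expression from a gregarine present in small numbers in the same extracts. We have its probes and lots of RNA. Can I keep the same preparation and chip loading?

I would add poly(A) selection before building the gregarine libraries, leaving the bacterial preparation alone. Whatever the sequencer, eukaryotic capture from total RNA can carry over so much multimapping rRNA that just 20-30% of target reads count, with scarce targets at the bottom end. Selection gets you around half.

Load chips so that each sample receives wanted counts / (target-mapped fraction × coding fraction) reads, plus extra for duplicates. People's results do vary, so check those fractions and rRNA on your lightest infection first, without filtering out multimappers.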